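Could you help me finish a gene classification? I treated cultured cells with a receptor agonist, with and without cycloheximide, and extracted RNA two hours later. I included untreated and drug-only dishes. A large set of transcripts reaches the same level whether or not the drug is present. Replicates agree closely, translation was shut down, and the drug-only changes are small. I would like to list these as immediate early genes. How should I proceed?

The RNA in your tubes is the balance of two hours of synthesis and decay. In normal cells, induction is often curtailed by newly made repressors. Cycloheximide prevents their production and also activates stress kinases, so a response that starts weakly can keep building. A transcript may lack half its induction at one hour and look unaffected at two. That explanation is inferred, but none of your controls excludes such a history. What you most need is an earlier harvest.

1. Collect agonist-treated cells at 0.5, 1, 2 and 4 h, and establish when each transcript first rises. Do not classify on speed, since protein-dependent responses can appear within an hour and some immediate early ones start late.

2. At the first rise and afterward, usually 1 and 2 h, collect untreated (U), agonist-only (S), drug-only (C) and combined (B) dishes. Begin with 20 μM cycloheximide 10 minutes before the agonist, and give C the same total exposure.

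3. For each time with significant induction, use linear expression values to calculate inhibition as 1 − (B − U)/(S − U). Also calculate 1 − (B − C)/(S − U), which treats the drug's effect as additive. Mark any gene whose class differs between them.

4. Assign immediate early status when inhibition remains under 20% from the first rise, including superinduced genes. Early inhibition of 20–80% means probable second phase, whatever happens later. Inhibition over 80%, with no effect of the drug alone, means clear second phase.

5. Graph the four conditions against time and look for B lagging behind S before joining it. Immediate early transcripts often overshoot by two hours, so your equal levels deserve a close look.

These thresholds are conventions, and partial inhibition suggests only that full induction requires new protein. Evidence for catch-up is narrow, so let your graphs show whether it happens in your cells. Meanwhile, label the set "cycloheximide-resistant at 2 h, class unresolved."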